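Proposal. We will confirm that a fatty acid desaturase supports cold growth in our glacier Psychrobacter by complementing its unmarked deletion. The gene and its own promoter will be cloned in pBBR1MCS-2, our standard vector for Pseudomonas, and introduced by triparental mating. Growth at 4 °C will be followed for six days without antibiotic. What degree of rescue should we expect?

Review. The vector's credentials here come from a different genus. A host range summarises the organisms in which something has worked, and each new host must still recognise the origin and supply proteins to copy it. Where it can't, the incoming DNA never founds a colony. Where it does so poorly, cells without it accumulate once selection stops.

You might therefore get full rescue, but you might also have no strain to assay. Unstable maintenance could give weak rescue, tempting you to blame part of the defect on a second mutation.

For Psychrobacter this is a concrete risk. Plain pBBR1MCS-2 can give no transconjugants, yet become usable with a replication module from a native plasmid. That points to replication, although the molecular cause is unknown. The evidence is thin and laboratories disagree: the unmodified vector does support complementation in Antarctic strain D2.

Please make a native-replicon shuttle such as pPS-BR your default, and transfer it empty into the deletion mutant before cloning. If you would like to keep pBBR1MCS-2, run it alongside and compare transconjugants per recipient. Purify colonies, recover intact plasmid, and score the fraction still resistant after six unselected days at 4 °C. Then put the desaturase into a backbone that lasts through the assay.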